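## Mild digestion makes type 1 look like type 2

On Western blots of human brain probed with antibody 1E4, type 1 abnormal prion protein (PrP^Sc) shows an unglycosylated band of about 19 kDa after mild proteinase K (PK) digestion at 5–10 µg/ml. Its usual 21 kDa band dominates above 25 µg/ml. Underdigestion here makes the apparent fragment smaller, so the convention that 19 kDa means type 2 misleads.

Mostly PK-sensitive PrP^Sc can give a similar band, which fades from 25 µg/ml. In practical experience, even brain without Creutzfeldt–Jakob disease (CJD) shows a faint version on overexposed film.

One untested explanation is that 1E4 favors a shorter fragment that more PK destroys. Alternatively, more PK may be needed to form the 21 kDa core. The advice is the same either way.

## Read the type above 25 µg/ml

Digest with more than 25 µg/ml PK, for example 50 µg/ml for one hour at 37 °C, and read the dominant unglycosylated band. Include type 1, type 2 and non-CJD controls, and probe a parallel blot with antibody 3F4.

Stronger digestion erases the PK-sensitive signal, so a blank lane does not exclude prion disease. If no band survives, use thermolysin histoblotting (150 µg/ml, 70 °C, one hour) on frozen sections with 3F4, alongside non-CJD tissue. This detects PrP^Sc but gives no type.

## Recheck low-dose type 2 calls

If you assigned type 2 with 1E4 at 25 µg/ml or less, repeat those samples at 50 µg/ml. At equal load and exposure, controls must give 21 kDa for type 1, 19 kDa for type 2 and a blank non-CJD lane. Otherwise, withhold typing and troubleshoot. If the sample's 19 kDa band still dominates, keep the call. If 21 kDa takes over, report predominantly type 1. If the signal disappears, withdraw the type and look for PK-sensitive PrP^Sc.

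## When 19 kDa does mean type 2

The misleading band is established for 1E4 on autopsy brain in type 1 sporadic CJD and a PK-sensitive inherited CJD. Its frequency is uncertain. Variably protease-sensitive prionopathy gives a five-step ladder instead.

After stringent digestion with correct controls, conventional reading holds. A lone 21 kDa band means type 1, and a strong 19 kDa band with either antibody supports type 2. If you have only a low-dose 1E4 blot, report the type as undetermined and repeat above 25 µg/ml.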